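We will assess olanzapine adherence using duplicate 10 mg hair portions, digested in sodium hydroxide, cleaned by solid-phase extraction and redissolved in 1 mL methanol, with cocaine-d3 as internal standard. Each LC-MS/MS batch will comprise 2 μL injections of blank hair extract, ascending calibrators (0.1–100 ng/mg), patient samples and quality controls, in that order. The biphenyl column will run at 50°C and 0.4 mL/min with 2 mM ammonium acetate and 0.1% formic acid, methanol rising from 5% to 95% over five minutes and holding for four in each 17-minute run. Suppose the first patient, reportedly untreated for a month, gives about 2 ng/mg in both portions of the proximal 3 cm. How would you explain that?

I notice that this patient follows the 100 ng/mg calibrator with no blank between them, so carryover is my first thought. It would take about 2% to produce this reading, which is high for an acidic gradient with four minutes at 95% methanol, although the injector could retain some drug. More tellingly, carryover should fall steeply between successive injections, and both portions give about 2 ng/mg. Persistent background would also be expected in the opening blank. A blank after the top calibrator would check this cheaply, but I doubt carryover contributes much.

Then I consider what period the sample covers. Scalp hair grows roughly 1 cm a month, so the proximal 3 cm represents about three months, and the newest week or two of growth is still below the scalp. After a month without treatment, at least two of those centimetres could have formed during dosing, and they retain the drug.

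I would read this as real olanzapine incorporated before treatment stopped. It is compatible with the reported month off and does not establish current use. To examine recent adherence, I would analyse 1 cm segments, expecting less drug nearest the root, though not necessarily none, or measure plasma olanzapine.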